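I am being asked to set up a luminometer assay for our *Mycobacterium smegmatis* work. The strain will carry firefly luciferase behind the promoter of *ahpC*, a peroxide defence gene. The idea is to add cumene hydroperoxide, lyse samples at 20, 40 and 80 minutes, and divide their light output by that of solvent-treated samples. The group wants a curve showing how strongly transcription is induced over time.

Light output will tell me about working enzyme, which is a step removed from transcription. With lacZ behind this promoter in this organism, enzyme activity understates the mRNA response to cumene hydroperoxide. Luciferase is a different protein and might behave better, but if it shares the problem, my curve will be too low, and a late decline could look like the promoter shutting off.

I'll first split lysate from untreated reporter cells, add oxidant or solvent, and read it at all three times with oxidant-only blanks. If the oxidant costs me signal, I'll go to mRNA.

A clean result won't show that treated cells can make the enzyme normally. For that I need light and luciferase mRNA from the same flasks, from three independent cultures. My quantitative RT-PCR needs an unchanging reference transcript and controls without reverse transcriptase. Taking ΔCt as target minus reference threshold cycle, fold change is 2^(ΔCt control − ΔCt treated), provided amplification is near perfect.

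I'll use background-subtracted light per milligram of protein only if its fold changes closely match at every time, with tight replicates. Otherwise I'll draw the curve from mRNA.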